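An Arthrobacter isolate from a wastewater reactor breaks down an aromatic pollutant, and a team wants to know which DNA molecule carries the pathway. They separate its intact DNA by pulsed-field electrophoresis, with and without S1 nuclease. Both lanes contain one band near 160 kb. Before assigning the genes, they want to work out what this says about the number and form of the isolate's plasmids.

Start from which molecules reach that position. Among distinct plasmids near 160 kb, let L be the number that are linear, M the circles that band there untreated, and R the circles retained in the well. S1 opens circles, so the untreated band contains L + M plasmids and the treated band contains L + M + R.

Seeing both bands establishes only that L + M ≥ 1. It places no limit on R, so counting bands gives a minimum. Brightness cannot supply R, because it also depends on copy number and loading.

Finding R requires identifying molecules where they differ, which is in the untreated well. Sequence the genome, design a unique probe for every candidate replicon, and blot both lanes with the wells included. Replicons in R shift from well to band after S1, while those in L or M mark both bands.

Separating L from M requires one cut far from any putative ends. A ring then yields one 160 kb fragment, whereas a linear molecule yields two shorter fragments totaling 160 kb. Probe both sides of the cut to see both. Assign the pathway once these results agree with the assembly.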